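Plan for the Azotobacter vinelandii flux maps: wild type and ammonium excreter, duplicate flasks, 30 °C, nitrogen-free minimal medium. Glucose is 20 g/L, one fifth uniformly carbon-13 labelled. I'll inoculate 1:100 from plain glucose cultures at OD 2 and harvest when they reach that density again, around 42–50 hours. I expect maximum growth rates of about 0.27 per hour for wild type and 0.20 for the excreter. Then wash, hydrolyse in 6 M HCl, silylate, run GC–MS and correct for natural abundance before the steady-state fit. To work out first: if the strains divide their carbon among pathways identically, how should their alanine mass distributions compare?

Let's imagine that the duplicates agree and the spectra look clean, yet we infer a difference between strains that isn't there. What could have changed the alanine labelling without changing the pathway split?

Our first suspect is unlabelled inoculum, which natural abundance correction won't remove. If we harvested after a fixed short time, the slower strain would retain a larger share of old protein. Here, though, both go from OD 0.02 to 2, about 6.6 doublings, so each contains roughly 1% old biomass regardless of growth rate. That raises the unlabelled alanine fraction by only about 0.2 to 0.3 percentage points in both. Storage polymer could make OD an imperfect guide to protein, but even a twofold mismatch would leave a difference near ordinary GC–MS error. Carried-over glucose adds at most about 1% to the sugar pool, again similarly in both.

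Our second suspect is the timing. At the maximum rates, a hundredfold increase would take about 17 and 23 hours, so 42–50 hours implies a lag or slower growth, perhaps from oxygen limitation. A lag makes little protein and hardly matters. If metabolism shifts during growth, the fitted maps will be averages weighted by protein synthesis, and we shouldn't scale them using the maximum growth rates. But that can't separate the alanine patterns if the strains divide their carbon identically along the way. Labelling depends on relative fluxes, and the glucose mixture stays essentially constant as it is consumed.

So we should expect the two corrected alanine distributions to match within measurement error. For the fragment retaining all three carbons, M+0 will dominate at somewhat under 80%, with M+3 below 20% and some M+1 and M+2 from carbon rearrangement. Slower growth and ammonium excretion don't alter that by themselves. A reproducible difference well beyond about half a percentage point would point to a real difference in carbon routing or exchange.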